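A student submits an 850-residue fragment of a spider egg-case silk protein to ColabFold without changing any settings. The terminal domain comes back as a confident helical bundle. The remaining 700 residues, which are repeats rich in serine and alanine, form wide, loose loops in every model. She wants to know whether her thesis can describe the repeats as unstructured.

**What would most people try first, and is it enough?** They would compare the five models. However, all share one MMseqs2 alignment, which can leave repeats almost uncovered and so produce coil.

**What should she do?** She should count non-gap sequences per residue. If the repeats are shallow, she should search them unmasked with Jackhmmer, which may recover hundreds of times more sequences, then confirm the gain and predict again.

**What if one fold now recurs?** She should report it as an alignment-dependent candidate that needs experimental testing.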